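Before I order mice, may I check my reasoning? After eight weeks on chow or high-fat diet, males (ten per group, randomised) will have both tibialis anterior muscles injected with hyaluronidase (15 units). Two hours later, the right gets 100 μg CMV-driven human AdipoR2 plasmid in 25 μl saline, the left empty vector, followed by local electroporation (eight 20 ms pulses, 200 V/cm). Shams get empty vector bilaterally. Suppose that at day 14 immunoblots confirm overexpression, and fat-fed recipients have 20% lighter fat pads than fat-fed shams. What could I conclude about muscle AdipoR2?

Let me start with what differs between the groups. Both get hyaluronidase, plasmid DNA and pulses in both legs, so muscle damage, inflammation and any soreness that reduces feeding are shared. With randomisation, that leaves the AdipoR2 insert as the systematic difference.

A tibialis anterior weighs only about 50 mg, though, so a change in distant fat makes me wonder whether plasmid could escape and be expressed in liver or fat itself. Empty vector wouldn't control for that. Some DNA will certainly leave the injection site, but to matter it would have to arrive intact and transfect an appreciable share of cells in those organs. Naked plasmid in blood is cut by nucleases and cleared within minutes, and what the liver scavenges is mostly destroyed. Efficient liver transfection takes a rapid intravenous injection of roughly 2 ml, whereas you are putting 25 μl into muscle. Hyaluronidase helps it spread locally, and the field that drives uptake is confined to the tissue around the electrodes. Any stray expression should be far too low to remove a fifth of the fat, so I'm comfortable placing the cause in the muscle.

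Your two comparisons then answer different questions. Right versus left leg shows the receptor's local effects, since both legs share a circulation. Recipients versus shams shows whole-body effects, and that is the comparison your fat pads belong to. Pad weights won't tell you whether the link is altered fuel use, a secreted signal or food intake, or whether fat was lost or simply gained more slowly.

Provided the 20% difference stands clear of the scatter among your ten mice per group, you could conclude that overexpressing AdipoR2 in one muscle is sufficient to lower fat pad mass relative to shams within two weeks in fat-fed males. The design supports that, so go ahead and order the mice.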